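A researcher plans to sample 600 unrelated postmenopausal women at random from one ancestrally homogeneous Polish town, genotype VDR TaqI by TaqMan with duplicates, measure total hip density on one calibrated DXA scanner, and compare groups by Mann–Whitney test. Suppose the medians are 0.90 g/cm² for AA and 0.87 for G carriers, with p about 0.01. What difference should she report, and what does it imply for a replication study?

My first thought is whether the AA women might simply be younger, heavier or better supplied with vitamin D. Genotype is fixed at conception, though, and random sampling from one homogeneous population leaves little route to systematic confounding. With roughly 230 AA women and 370 carriers, chance should separate the groups by under a year of age and about a kilogram, each worth roughly 0.005 g/cm² or less. Explaining 0.03 would take several times that, and the p value already allows for chance imbalance. If the genotype itself altered weight or vitamin D, that would be part of its effect.

Next I trace the materials. Heparin or residual extraction ethanol can inhibit PCR, tube walls can adsorb dilute DNA, and a leaky plate seal can shift fluorescence. These mostly produce failed or discordant calls, unrelated to bone density. Hip rotation and overlying fat affect DXA, but positioning is unrelated to genotype, and a shared calibration offset cancels. I see no handling step likely to manufacture this difference.

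What matters more for replication is imprecision. A shift near 0.03 at p about 0.01 implies a standard error of roughly 0.012. That shift is about a quarter of a typical standard deviation, which is large for one common variant, so I would expect the true effect to be smaller, possibly near zero.

I would report the observed median as 0.03 g/cm², or about 3%, lower in G carriers, alongside the Hodges–Lehmann shift and its 95% interval, roughly 0.01 to 0.05 pending calculation from the raw data. That is a valid association estimate, although TaqI may only mark a linked variant. Another 600 women would give roughly 70–75% power even if the estimate were exactly right. For 80% power she needs about 700 at that effect, or about 2,800 at half of it, which is the more prudent target.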